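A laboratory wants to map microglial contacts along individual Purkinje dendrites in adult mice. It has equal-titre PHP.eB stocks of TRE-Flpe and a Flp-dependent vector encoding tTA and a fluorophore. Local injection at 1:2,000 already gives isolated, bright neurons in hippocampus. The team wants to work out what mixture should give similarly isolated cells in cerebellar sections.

Labelling requires leaky Flpe to recombine an amplifier. In a simplified model, rare activation has probability kDA, where D and A count driver and amplifier genomes per cell, and k reflects cell-specific expression. Diluting everything tenfold therefore cuts activation about a hundredfold, so hold A high and adjust D. Uptake and k vary, and Purkinje cells need roughly 30–300 times more driver than hippocampus. Mix 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl diluent, giving 1:30. Evidence is limited, so also test 1:10 and 1:100, changing only the driver.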